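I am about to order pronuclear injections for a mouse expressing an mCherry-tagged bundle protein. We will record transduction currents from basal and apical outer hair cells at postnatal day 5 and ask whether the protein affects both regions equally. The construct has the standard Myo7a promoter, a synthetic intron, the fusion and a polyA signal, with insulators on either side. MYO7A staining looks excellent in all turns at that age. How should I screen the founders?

Hold the order and replace the Myo7a promoter, because founder screening is unlikely to give you the mouse you need. This fragment follows only the canonical isoform. Expect bright inner hair cells, faint apical outer hair cells, occasional positive ones in the middle turn and essentially none at the base. Your protein could appear to act only at the apex simply because basal cells never made it.

Your staining looks uniform because the antibody detects several isoforms. The native canonical isoform has the same gradient as the promoter, even at a month old, so introns, insulators and later recordings are unlikely to fix this.

1. Write down the target as apical and basal outer hair cells, with protein present by day 5.
2. For any replacement promoter, check the gene for alternative transcription starts and identify which transcript the fragment belongs to. Judge it by its own reporter pattern. Basal MYO7A probably starts about 10 kb downstream, but that region is not a validated promoter.
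3. Rebuild in this order: CAG, a loxP-flanked stop cassette, your fusion and polyA. Cross carriers to Atoh1-Cre or Gfi1-Cre. If you need direct expression, Pou4f3 or Myo15 elements are candidates.
4. Check onset. Myo15-Cre begins around day 4, leaving little time for protein to accumulate. Prestin drivers also start after birth and may be marginal.
5. Validate each line at day 5. Stain for MYO6 and image apical, middle and basal turns with identical settings. Scoring inner and outer hair cells separately, record the fraction positive and mCherry intensity divided by MYO6 intensity, which is stable along the cochlea. Choose a line with similar outer hair cell values at both ends.

The reporter evidence for the gradient is limited and qualitative, though the native isoform supports it. The replacements reflect general practice, so let your own day 5 images decide among them.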